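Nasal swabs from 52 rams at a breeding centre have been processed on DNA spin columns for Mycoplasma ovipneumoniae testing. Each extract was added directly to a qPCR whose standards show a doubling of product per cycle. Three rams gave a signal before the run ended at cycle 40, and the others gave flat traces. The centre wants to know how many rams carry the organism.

Rerun every extract, negatives included, both undiluted and at 1:10, accepting specific amplification in either. To see why, write Cq = A − log₂(N) + D, where A is constant, N is starting copies and D is delay from inhibitors surviving the column. Dilution adds log₂(10), or 3.3 cycles, but shrinks D. Whenever D falls by more than 3.3, the signal arrives earlier, so flat traces can turn positive, sometimes multiplying the count severalfold. Dilution cannot raise N, however, and nasal swabs may still miss most carriers. Nasopharyngeal sampling improves both terms, raising N and lowering D.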